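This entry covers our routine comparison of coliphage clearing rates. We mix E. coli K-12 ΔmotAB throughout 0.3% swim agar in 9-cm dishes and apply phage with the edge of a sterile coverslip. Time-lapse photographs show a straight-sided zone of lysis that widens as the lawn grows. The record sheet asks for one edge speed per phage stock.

Use the standard dishes and fit a straight line. Larger plates become necessary when chemotactic fronts can turn toward leftover attractant and close a gap, but ΔmotAB cells cannot swim.

1. Measure zone width at fixed positions in each frame, so that local irregularities do not masquerade as movement.
2. Fit width against time during linear widening, because clearing may slow as the lawn matures.
3. Divide the slope by two, because both edges advance.
4. Record the replicate mean and fitted interval, so that stocks can be compared fairly.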